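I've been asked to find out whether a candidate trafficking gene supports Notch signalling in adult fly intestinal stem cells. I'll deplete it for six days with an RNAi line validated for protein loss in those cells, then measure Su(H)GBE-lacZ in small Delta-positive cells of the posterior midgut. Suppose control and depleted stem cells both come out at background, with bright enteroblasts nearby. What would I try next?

The obvious worry is a failed knockdown, but this line is already known to remove the protein in these cells.

What bothers me more is that I'd be looking for a decrease with a tool established on a different, strongly responding cell type. Every assay has a floor, and beneath it a modest response and no response look identical. Neurons grown on stripes of guidance protein set a similar trap: a coating that repels one kind leaves another apparently indifferent, though it responds to a heavier coating.

My customary test is the reporter, and the enteroblasts are the cells that make it look adequate. If control stem cells already read as zero, depletion can't lower the reading. I could discard a gene that matters.

In fact these stem cells do have a little baseline Notch activity. Su(H)GBE-lacZ doesn't register it, but E(spl)mβ-lacZ does, with enteroblasts far brighter. So my next cross brings in mβ. I'll set the microscope to separate stem cells from reporter-free tissue, and measure inside eroded three-dimensional masks to limit spillover from neighbours. I'll also run Notch RNAi under Dl-Gal4 and temperature-sensitive Gal80, moving all groups from 18°C to 29°C as adults. Once I've confirmed that this abolishes the faint signal, I can place my candidate against both the normal and the Notch-depleted levels.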